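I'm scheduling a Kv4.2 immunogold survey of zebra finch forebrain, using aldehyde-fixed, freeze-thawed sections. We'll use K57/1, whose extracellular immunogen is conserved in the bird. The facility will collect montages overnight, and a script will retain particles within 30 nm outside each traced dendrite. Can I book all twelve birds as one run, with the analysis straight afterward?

That schedule locks in a one-sided counting rule before you have seen any label. A rule drawn from an immunogen may not fit processed tissue, and once automated, it silently deletes the evidence against it.

In fixed rodent amygdala, K57/1 specifically labels the cytoplasmic side, for reasons nobody has established. The evidence is narrow and may not extend to finches, but if it does, your script would discard most of the signal and make the dendrites look poor in Kv4.2.

Book one bird first. Count by hand on both sides of cleanly cut membranes, compare with a C-terminal Kv4.2 antibody, and confirm the compartment with peroxidase. If the rodent pattern holds, all three should point inward, although without a knockout your specificity claim will be weaker. Set the script's window to the side you observe, and then book the other eleven.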